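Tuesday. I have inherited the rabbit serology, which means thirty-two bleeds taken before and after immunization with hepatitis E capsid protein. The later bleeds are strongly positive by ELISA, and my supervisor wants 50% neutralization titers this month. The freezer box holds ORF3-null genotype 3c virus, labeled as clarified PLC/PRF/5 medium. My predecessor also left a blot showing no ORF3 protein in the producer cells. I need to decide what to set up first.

The obvious move is to thaw the virus and add serum, trusting that no ORF3 means no envelope. But that blot says nothing about membranes. PLC/PRF/5 cells release this mutant almost as abundantly as wild type, and it comes out wrapped. My good bleeds would look negative. Could I pellet it? No, the membrane would come down with it.

So I need to strip it as I would wild type. I'll mix 900 µL of stock with 100 µL of 10% (w/v) sodium deoxycholate and leave it for 2 hours at 37°C, beside a mock tube. Then I'll spin it in a 50 kDa polyethersulfone unit at about 3,300 × g for 10 minutes and keep the retentate. Processed blank medium will tell me whether toxicity calls for buffer exchanges.

After retitrating, I'll try 100 focus-forming units against fourfold serum dilutions for an hour at 37°C. Known positive and negative sera go first, against both tubes. If foci are scattered throughout the treated positive series, I'll suspect leftover envelope and hold back the rabbit samples.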